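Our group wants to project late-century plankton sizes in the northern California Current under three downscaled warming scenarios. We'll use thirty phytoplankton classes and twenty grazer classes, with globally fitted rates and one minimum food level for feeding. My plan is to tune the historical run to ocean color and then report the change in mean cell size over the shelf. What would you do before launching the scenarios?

I'd compare each group's historical biomass with shelf samples, because ocean color can look right with too few diatoms. If yours are scarce, test grazer-specific thresholds, T = 0.012·V^0.27 mmol C/m³, with V in µm³ of grazer volume. Unlike a higher shared minimum, these make diatoms dominant coastally in at least one California model.

Change only saturation and refuge, to X/(X + k)·(1 − exp(−ΛX)). X is preference-weighted food above T, never negative, k is half-saturation, and Λ is 1 m³/mmol C. Expect mainly small grazers. Launch with this version if diatoms recover and its chlorophyll and zooplankton suit your projection.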